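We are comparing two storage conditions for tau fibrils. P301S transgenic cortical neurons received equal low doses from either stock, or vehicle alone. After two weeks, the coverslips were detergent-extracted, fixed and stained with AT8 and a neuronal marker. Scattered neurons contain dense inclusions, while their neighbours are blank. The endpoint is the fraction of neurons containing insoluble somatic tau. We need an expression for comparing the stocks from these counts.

The endpoint here is insoluble tau itself, which is what extraction leaves behind.

Extraction causes trouble when blank neighbours serve as healthy controls for function. It can hide diffuse and punctate seed-induced staining, and if a fraction f of controls is equally impaired, a true deficit D appears as (1 − f)D. Such work needs unseeded functional controls and an unextracted AT8 pilot to decide whether early pathology can be scored. Evidence for that pattern is limited and mixed across labs, so check it if you later add recordings. Here, a neuron containing only soluble phospho-tau is correctly counted as negative, and the usual calculation applies.

1. Begin with how the signal arises. Detergent removes soluble tau, and AT8 labels the phosphorylated aggregates that remain. Each neuron therefore either has a detectable insoluble inclusion or lacks one.
2. Image all conditions identically and apply one inclusion criterion, blind to stock. Count N neurons per coverslip using the neuronal marker, of which k have inclusions.
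3. If each neuron has probability p of bearing an inclusion, the expected count is Np. The estimate is therefore p = k/N. Check that neuronal density is comparable across conditions, since cell loss could distort this fraction.
4. Vehicle coverslips give the background fraction p₀. The increases due to stocks A and B are then pA − p₀ and pB − p₀.
5. Subtracting these cancels the background, leaving Δ = pA − pB. For a relative comparison at this dose, use R = (pA − p₀)/(pB − p₀), provided stock B is well above background.
6. Neurons from one preparation are not independent replicates, so calculate Δ or R within each culture preparation and estimate uncertainty across preparations.

Go ahead with the extracted coverslips, and report the result as a difference in insoluble somatic inclusion formation.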